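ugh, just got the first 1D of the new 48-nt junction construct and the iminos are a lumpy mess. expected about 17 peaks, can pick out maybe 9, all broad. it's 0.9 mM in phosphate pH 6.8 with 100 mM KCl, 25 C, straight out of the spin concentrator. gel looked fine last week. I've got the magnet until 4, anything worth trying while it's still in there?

Yes, try diluting and refolding some of it. At 0.9 mM straight from the concentrator, my first suspect is dimers or aggregates, which a dilute gel sample could easily miss. Next would be a junction that moves between conformations without magnesium, then fast imino exchange with water.

1. Start the refold now. Dilute an aliquot to 50 to 100 µM in 90% water/10% D2O, heat at 95 °C for two to three minutes and put it on ice for ten. Without spare stock, take 50 µL from the tube. The lower salt also favours monomer.
2. Meanwhile, run the main sample at 10 and 35 °C, letting it settle and reshimming each time. More and sharper iminos in the cold point to water exchange or fraying. Sharpening when warm suggests association or conformational exchange, and uniformly broad aromatics favour association. Use jump-return or a flip-back sequence, since presaturation erases iminos.
3. Run the refolded sample at 25 °C for 20 to 30 minutes. If it's sharper, association is the likely culprit, so refold the rest dilute and try 0.2 to 0.4 mM with 10 to 25 mM KCl.
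4. If it's no better, restore the buffer and salt in that aliquot and add MgCl2 to 1, 2 and then 5 mM, taking a spectrum each time. New, sharp peaks mean the junction is folding. Stop if everything broadens, and don't reheat with magnesium in there.

If time gets short, prioritise the 10 °C spectrum and the refolded sample. Afterwards, run both samples on a native gel, plus a denaturing gel to check for degradation. If cooling was what helped, try pH 6.0 to 6.2 next. If nothing did, check for competing folds before making more.

Don't hold out for all 17, since terminal pairs and those flanking the junction are often missing even in a good sample.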